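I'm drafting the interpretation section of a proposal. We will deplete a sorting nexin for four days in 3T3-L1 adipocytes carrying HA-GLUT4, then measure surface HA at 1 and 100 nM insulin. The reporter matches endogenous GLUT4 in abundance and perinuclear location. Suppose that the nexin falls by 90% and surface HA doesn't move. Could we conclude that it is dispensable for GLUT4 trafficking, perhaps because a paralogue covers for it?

That would be a claim about a native protein, resting on silence from an engineered substitute. Silence is informative only if the substitute is known to respond to that sort of intervention, and being present in the right amount and place doesn't establish this. Here HA-GLUT4 could hold steady while the cell's own transporter is disturbed, sending you after a paralogue to explain a false negative.

You could conclude only that the reporter was unaffected. Tagged GLUT4 can pass your checks, respond normally to an Akt inhibitor, and still miss most knockdown effects. This is known for one construct, and nobody knows why it happens.

Write in a repeat of the nexin knockdown in parental adipocytes. Stain endogenous surface GLUT4 with LM048 on live, cold cells without glucose, then fix. Before relying on other reporter negatives, compare about ten regulator knockdowns between the two lines, co-staining surface transferrin receptor. If receptor responses agree but GLUT4 responses don't, the reporter is implicated. Raise redundancy only if the parental cells are also unaffected.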